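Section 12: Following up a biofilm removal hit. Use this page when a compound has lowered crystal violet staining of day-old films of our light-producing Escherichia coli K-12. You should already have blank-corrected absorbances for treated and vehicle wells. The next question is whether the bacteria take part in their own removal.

1. Titrate sodium azide from 0.5–10% (w/v) on established films, because preservative doses can leave cells responsive. Salmonella can need about 6% for two hours, but your strain may differ.
2. Record luminescence every 15 minutes to find the mildest treatment that sustains background readings.
3. Stain azide-only wells to verify that biomass stays attached.
4. After pretreatment, test compound and vehicle with azide retained or removed, since inhibition reverses. Dispersal only after removal implicates active cells.
5. Weigh in a hood and rinse before adding acid, because azide is potentially lethal and acid releases toxic gas.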